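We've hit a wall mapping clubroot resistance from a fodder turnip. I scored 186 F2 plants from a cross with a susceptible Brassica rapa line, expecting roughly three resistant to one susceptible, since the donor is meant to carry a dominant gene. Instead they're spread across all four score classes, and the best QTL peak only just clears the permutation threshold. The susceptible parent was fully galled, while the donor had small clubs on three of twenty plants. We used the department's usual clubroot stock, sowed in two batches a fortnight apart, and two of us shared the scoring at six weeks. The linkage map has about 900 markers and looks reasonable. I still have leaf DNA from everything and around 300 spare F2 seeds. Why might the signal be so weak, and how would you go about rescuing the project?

My best bet is that the department's stock is a mixture of pathotypes, some of which partly overcome the donor's resistance. Such stocks often descend from field galls and shift with propagation, and the small clubs on your donor fit that. The fix is a purified isolate that leaves the donor clean, ideally borrowed, since making one takes months. If you make your own, grow fresh galls on susceptible canola, digest them with cellulase and pectolyase, and start each isolate from one intact, washed, spore-filled cell. Its thousands of spores infect far more reliably than a single spore and usually give a nearly pure isolate. Either kind can remain mixed, so check even borrowed isolates with SNP markers that show both alleles in mixed stock.

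Next comes noise from batches, scorers and uneven infection. Check this first, because it only takes an afternoon. Compare score distributions by batch, tray and scorer, then rerun the scan with these as covariates, trying both an ordinal model and scores 0 and 1 against 2 and 3. See whether your peak lies near the known resistance loci on A03 or A08, which would make it more credible.

The donor may also be segregating, as turnips outcross. If your F2 came from several F1 plants, some families may lack the gene, so analyse them separately. Finally, resistance may really involve several genes or incomplete dominance. Heterozygotes with intermediate scores at the peak would suggest the latter. More markers won't help with any of this.

Before touching the spare seed, test about twenty plants each of both parents, and the F1 if available, against the stock and two or three purified isolates. A donor that stays clean with an isolate but galls with the stock implicates the inoculum. If a few plants gall with everything, suspect the donor seed lot.

Then screen about 200 spare F2s with the best isolate in one randomised sowing, using 2 mL of ten million spores per mL per plant, at 20 to 25°C in moist, slightly acidic compost. Have one person score blind, and photograph the washed roots. Genotype around your peak first, or sequence resistant and susceptible bulks.

Keep the other hundred as your fallback. If scores remain continuous, bud-pollinate these to make F3 families and map on the means of twelve to twenty plants each.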